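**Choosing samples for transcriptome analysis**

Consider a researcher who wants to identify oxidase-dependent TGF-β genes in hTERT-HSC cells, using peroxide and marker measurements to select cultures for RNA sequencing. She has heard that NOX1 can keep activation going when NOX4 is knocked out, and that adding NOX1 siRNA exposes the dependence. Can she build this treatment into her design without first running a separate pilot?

The usual comparison, control against NOX4 knockout, would misclassify dependent genes. The knockout loses its induced peroxide rise, but basal H₂O₂ is higher and NOX1, unchanged in expression, sustains activation. Transient NOX1 silencing works in this line, so she can include it from the start. Laboratories nevertheless report differing outcomes, and she should check her cultures within that experiment. This means giving both genotypes scrambled or NOX1 siRNA, with and without TGF-β1, then measuring knockdown, markers and H₂O₂ per mg protein per hour. She should define oxidase-dependent genes using the verified double depletion.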